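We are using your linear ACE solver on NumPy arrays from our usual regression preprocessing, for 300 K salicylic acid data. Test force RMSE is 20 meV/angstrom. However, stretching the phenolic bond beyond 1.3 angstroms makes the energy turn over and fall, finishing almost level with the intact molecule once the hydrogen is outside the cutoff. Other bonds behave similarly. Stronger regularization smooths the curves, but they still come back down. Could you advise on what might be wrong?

My best bet is that your preprocessing has removed the physical energy zero, by centring the energies or feature columns, or by fitting an intercept. ACE should be fitted to the total energy minus the isolated-atom energies, so that an atom with no neighbours contributes exactly its free-atom value. If you subtract the mean instead, zero corresponds to an average intact molecule, and removing a hydrogen can cost almost nothing. That would explain why every bond returns to about the same level and why regularization cannot cure it. Test errors would not reveal it, because all your frames are intact molecules of one composition.

To check, look at the energy targets that actually reach the solver. They should be binding energies, roughly minus 80 to minus 90 eV per molecule, so values scattered around zero confirm the problem. Also predict the energy with all atoms separated beyond the cutoff, which should equal the sum of your isolated-atom energies.

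For the refit, compute spin-polarized H, C and O atoms at the same level of theory and subtract their sum from each energy. Turn off centring and the intercept, and remove any constant or atom-count columns. Per-element offsets fitted by regression are no substitute, since a single composition cannot determine them. Skip column standardization too, as it changes the smoothness penalty, and keep the usual energy and force weights. Your test RMSE may rise slightly, so judge the refit by the scans as well. Include a torsion scan, because the wrong reference can also turn an unsampled barrier into a dip with every bond intact.

If the reference is already correct, the remaining cause is extrapolation, because 300 K data barely sample O-H distances beyond 1.1 Å. Even the corrected fit should only be expected to give a qualitatively sensible rise. For accurate dissociation, add 10 to 20 geometries per bond type, extending out to the cutoff, using unrestricted, broken-symmetry DFT and a lower fitting weight. If you only need room-temperature dynamics, fixing the reference and adding some 600 to 800 K frames is usually enough, provided a long trial run keeps every bond intact.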